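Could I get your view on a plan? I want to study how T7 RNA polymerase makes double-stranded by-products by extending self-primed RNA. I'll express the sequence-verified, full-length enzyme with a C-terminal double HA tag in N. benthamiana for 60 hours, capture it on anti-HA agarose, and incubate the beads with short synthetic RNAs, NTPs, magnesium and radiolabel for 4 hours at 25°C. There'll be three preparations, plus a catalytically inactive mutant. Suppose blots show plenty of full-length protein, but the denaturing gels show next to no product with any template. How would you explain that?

My first thought is that a blot shows the chain is present, but says little about whether it can catalyse anything. Terminal tagging and bead capture work well for proteins whose ends are exposed and dispensable, so I need to ask whether T7 RNA polymerase has such a C-terminus.

It doesn't. The chain ends in Phe-Ala-Phe-Ala, with residue 883 tucked in close to the active site. These residues and the free terminal carboxylate are important for magnesium-dependent nucleotide binding and catalysis, and changing or extending this end severely impairs the enzyme. That is why it is normally tagged at the N-terminus. A double HA tag replaces that carboxylate with a peptide bond and adds around twenty residues. RNA extension uses the same active site, so I would expect it to fail too.

Could the assay be responsible instead? Self-primed extension is less efficient than promoter-driven transcription, and 25°C and immobilisation may slow it further, but four hours with radiolabel should reveal some product from a suitable RNA. Plant RNases could erase product, although I would then expect degraded input RNA as well.

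My likeliest explanation is that the C-terminal tag has inactivated the polymerase, leaving all three preparations looking like the inactive mutant. The blank gels would therefore say nothing about native self-primed extension. I would move the tag to the N-terminus, in the mutant too, and keep the native stop after Ala883. I would then test both versions on a T7 promoter DNA template, with commercial polymerase as a positive control on both DNA and RNA.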